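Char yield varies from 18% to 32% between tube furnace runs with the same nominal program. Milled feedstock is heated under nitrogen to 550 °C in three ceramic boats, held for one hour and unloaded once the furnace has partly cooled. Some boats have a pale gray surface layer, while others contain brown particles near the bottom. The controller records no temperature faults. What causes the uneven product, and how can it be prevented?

Your best bet is that air is burning some of the char, while deeper material is not fully pyrolyzing. The gray layer is probably ash, which lowers yield, and the brown particles are probably undercooked feedstock, which raises it.

1. Air may be reaching hot char during unloading. Keep nitrogen flowing until the boats are below about 50 °C, and let them stand on a metal tray before bottling, since fresh char can self-heat.

2. Air may also come from a leak or a short purge. Check the seals with leak detection fluid while cold, flush at least five tube volumes before heating, and fit an exhaust bubbler with an empty trap ahead of it to catch suckback. Keep the outlet clear of tar and vented to a hood.

3. Deep beds or boats outside the hot zone may be running cool, which the controller cannot detect because it senses only one spot. Check each position with a separate thermocouple, load equal masses about 5 to 10 mm deep, and ramp at 5 to 10 °C per minute. Use fewer boats if the end positions are cold.

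4. Variable moisture can add scatter to the yield. Mix the feedstock well, dry it overnight at 105 °C, and calculate yield on dry mass.

The quickest test is one run with three shallow, individually weighed boats, cooled completely under nitrogen. If the gray disappears, warm unloading was the likely cause. If it persists, especially upstream, suspect a leak or oxygen in the supply, while gray mainly downstream suggests air entering through the exhaust. Brown confined to an end boat points to a cold position, and brown that disappears points to bed depth.

If results remain uneven, run one central boat with a loose lid and a two-hour hold. Aim for three runs agreeing within about two percentage points before adding the other boats back.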